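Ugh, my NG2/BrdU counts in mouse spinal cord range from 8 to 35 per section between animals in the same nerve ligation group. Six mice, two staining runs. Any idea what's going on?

My first suspect is a difference between the two staining runs, because BrdU detection is sensitive to denaturation and the acid also damages NG2. Plot each mouse's counts by run, keeping ipsilateral and contralateral sides separate, then check these in order:

- If the counts split by run, it's probably staining. Low total BrdU suggests weak denaturation, while normal BrdU with faint NG2 suggests acid damage. Try fresh 2 N HCl for 30 minutes at 37 °C, then 0.1 M borate at pH 8.5 for 10 minutes. To protect NG2, stain it first and refix in 4% paraformaldehyde for 15 minutes before the acid.
- If sections from one mouse vary widely, it's probably sampling. The response is concentrated in the segments supplied by the injured nerve, roughly L3 to L5 for mouse sciatic. Count six to eight spaced sections at matched levels, per unit area, and nick the contralateral ventral side for orientation.
- If only the ipsilateral counts vary, suspect the ligation or miscounted microglia, which divide heavily after nerve injury. Compare with behavior and Iba1 staining, and confirm in single confocal planes that each nucleus belongs to the NG2 cell. Some branched microglia may label for NG2 themselves, though that's uncertain in your model, so require Olig2 or exclude Iba1+ cells on the same sections.
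- If a mouse is low on both sides regardless of run, check BrdU delivery and fixation. Intraperitoneal injections sometimes miss, so look for labeling in gut or subventricular zone if you kept them, and compare dosing and postfix times.

The quickest test is to restain matched sections from all six together and count blind. If the spread collapses, it was technical, and future runs should each contain a balanced mix of groups. If BrdU remains unreliable, Ki67 with PDGFRα avoids both injections and acid, though it only captures cells cycling at perfusion. If the same mice stay high with good staining, treat the variation as biological, keep all six, and size the next cohort accordingly.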